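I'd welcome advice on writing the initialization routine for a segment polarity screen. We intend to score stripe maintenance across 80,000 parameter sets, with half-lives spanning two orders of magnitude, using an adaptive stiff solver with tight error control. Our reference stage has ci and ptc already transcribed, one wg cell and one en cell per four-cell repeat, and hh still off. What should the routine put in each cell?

Such a spread of time scales usually raises fears of numerical error, but your solver is built for that.

I would look harder at the fact that some of your genes have a head start. It is tempting to specify only the pattern of interest and let everything else fill in. But filling in takes time, and in a network of self-reinforcing switches, a brake that is briefly missing can change the outcome permanently.

Your brake is CN, the repressor derived from CI. If it begins at zero, WG can switch on en outside its stripe before repression takes hold. Parameter sets quite capable of maintenance then count as failures, and the network looks more fragile than it is. The penalty varies between models, but can be around sixfold.

Have the routine compute the ci and ptc background instead of zeroing it. Do this inside the parameter loop, since levels that balance one set will be out of balance for the next. Take a single cell with EN and HH at zero, and solve for the point where ci, CI, CN, ptc and PTC all stop changing. Call a root finder, as a long integration may just stop somewhere on an oscillation, and try several guesses to check that the solution is unique.

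Copy these five values into the three non-en cells of each repeat, including the wg cell. Leave them at zero in the en cell, where EN represses ci. Finally, set wg and WG to 1 in their cell and en and EN to 1 in its posterior neighbor, with hh and everything remaining at zero.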